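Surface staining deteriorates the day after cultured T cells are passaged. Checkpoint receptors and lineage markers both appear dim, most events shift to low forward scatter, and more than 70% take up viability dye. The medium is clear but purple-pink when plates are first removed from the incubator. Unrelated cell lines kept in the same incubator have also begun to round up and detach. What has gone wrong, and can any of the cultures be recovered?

The incubator has most likely lost its CO2. Without it, bicarbonate-buffered medium turns alkaline, which explains the purple-pink colour and the damage to unrelated lines. The dim staining and low forward scatter reflect dying cells, so the panel is unlikely to need changing.

Move everything to a working incubator now, and replace the medium with some that is warm and properly gassed. Then check the cylinder, regulator, tubing, inlet filter and door seal, and measure CO2 with an independent analyser, since a faulty sensor can still display 5%. Check the temperature and water pan too. For a quick test, put a dish of cell-free medium in each incubator for a few hours. Purple only in the suspect one implicates the incubator, while purple in both suggests wrongly prepared medium or too much bicarbonate for the CO2 setting.

The adherent lines have a reasonable chance if caught early. Spin down the floating cells and replate them separately, as some may be alive, and avoid passaging until they recover. Look for reattachment and growth within 48 hours, then allow a couple of passages before experiments. Thaw replacements for any that lag.

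T cell cultures that are more than 70% dead are best restarted, because the survivors are stressed and selected, and will give unreliable checkpoint or functional data. If they are irreplaceable, remove dead cells with a density gradient or magnetic kit, reseed at about 1 million live cells per mL with their usual cytokines, and reassess in two to three days.

Exclude the affected staining data, and tell anyone sharing the incubator. Before returning cultures, confirm that it holds its CO2 overnight and that a dish of medium stays red-orange.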